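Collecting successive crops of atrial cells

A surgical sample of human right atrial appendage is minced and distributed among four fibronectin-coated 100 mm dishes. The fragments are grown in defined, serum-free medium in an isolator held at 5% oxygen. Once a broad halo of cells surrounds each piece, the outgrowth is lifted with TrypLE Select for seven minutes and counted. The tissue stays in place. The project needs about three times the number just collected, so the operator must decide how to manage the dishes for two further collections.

A harvest count reflects both how many cells leave the tissue and how many can grip the dish. Even a brief TrypLE exposure can leave the surface poorly adhesive, probably by stripping fibronectin, and defined medium may supply no replacement. After simple rinsing and refeeding, cells still emerge, but they may clump or retreat, and later harvests can collapse.

Therefore, recoat after every collection. Rinse out the enzyme without dislodging the fragments. Cover the dish and tissue with about 5 mL of 10 µg/mL fibronectin in saline for 30 minutes at 37°C, then replace this with complete serum-free medium. Alternatively, add 10 µg/mL fibronectin to the fresh medium. Check that cells spread outward, and collect again near confluence. Aggregates surrounded by bare plastic should suggest failed adhesion before exhausted tissue.

The evidence is limited, and the problem may depend on the culture setup. Before promising a total, divide tissue from several donors by mass among plain refeeding, recoating and supplemented medium. Budget from viable cells per milligram and the ratio of second to first harvest. Without recoating, count only on the first.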